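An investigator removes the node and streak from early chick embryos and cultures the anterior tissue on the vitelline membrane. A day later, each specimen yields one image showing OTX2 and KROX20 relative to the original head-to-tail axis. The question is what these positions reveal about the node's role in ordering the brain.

A hasty reading would blame reversed markers on lost polarity signals. But final position equals starting position plus displacement. Excision splits the neural plate, and loose confinement lets its halves collide and protrude backwards into the slot, carrying OTX2 past KROX20. Reading polarity therefore requires preventing that displacement. To remove the gap, push the edges together. To keep it shut as the tissue spreads, burn membrane spots closely around the whole explant with a soldering iron at about 250°C. Only examples support this remedy, so verify healing and orientation by time-lapse.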